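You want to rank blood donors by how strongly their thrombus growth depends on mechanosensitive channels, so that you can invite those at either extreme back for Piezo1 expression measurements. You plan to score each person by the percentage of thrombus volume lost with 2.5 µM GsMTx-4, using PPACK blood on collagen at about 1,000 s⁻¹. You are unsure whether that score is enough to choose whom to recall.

The score may mix two pathways. Besides inhibiting mechanosensitive channels, GsMTx-4 weakens P2X1 calcium responses in washed platelets by roughly 40%. This ATP-gated channel promotes thrombus growth, and antagonising it removes about a third of the volume. A donor could therefore score highly partly through P2X1, assuming the peptide also inhibits it in blood.

To address this, run four aliquots from every donor: vehicle, 2.5 µM GsMTx-4, the P2X1 antagonist NF449 at 1 µM, and GsMTx-4 plus NF449. Calculate a total score as the percentage lost from vehicle to GsMTx-4. Calculate a score for action beyond P2X1 as the percentage lost from NF449 to the combination. Record the reference volumes, and use replicate runs, because NF449 leaves smaller thrombi to measure.

The four-way split works in this assay, but neither score is proven to be the better measure of mechanosensitive dependence. Do not interpret the gap between them as a donor's off-target response. Rank the donors on each score, and recall those who are consistently high or low on both.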